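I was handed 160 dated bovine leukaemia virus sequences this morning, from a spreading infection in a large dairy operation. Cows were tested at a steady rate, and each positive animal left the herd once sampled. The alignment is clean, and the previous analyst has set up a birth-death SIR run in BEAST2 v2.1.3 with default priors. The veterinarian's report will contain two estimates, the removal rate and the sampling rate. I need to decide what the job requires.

When does this setup mislead? It can put population size N about fivefold too high and per-pair transmission rate β about tenfold too low. If I needed those, I would cross-check with approximate Bayesian computation using a tree-shape kernel. But I am reporting removal and sampling rates, which BEAST2 estimates better, so I will run it as planned, confirm convergence, and report both with credible intervals. Experience differs between labs, so I will also check that it recovers known rates from a few simulated alignments like ours.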